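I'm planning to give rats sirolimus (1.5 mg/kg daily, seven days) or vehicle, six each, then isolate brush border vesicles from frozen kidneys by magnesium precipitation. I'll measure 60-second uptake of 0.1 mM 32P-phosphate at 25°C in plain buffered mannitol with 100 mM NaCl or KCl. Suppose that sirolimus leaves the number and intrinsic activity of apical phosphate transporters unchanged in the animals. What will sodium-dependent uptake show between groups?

Sodium-dependent uptake is the uptake in NaCl minus that in KCl, expressed per milligram of vesicle protein. It reflects the transporters in the membrane, mainly NaPi-IIa and NaPi-IIc, working under an imposed gradient.

Isolation in drug-free buffer could remove sirolimus and conceal a reversible inhibition. That would matter only if the drug directly inhibited the transporters in the rat. Its established action is through FKBP12 and mTOR, and intrinsic activity is stipulated to be unchanged, so there is no such inhibition to lose.

Uptake at 60 seconds may also be past the strictly linear phase, making it somewhat sensitive to vesicle volume and dissipation of the sodium gradient. A false difference would require sirolimus to alter vesicle size or leakiness appreciably, which nothing here suggests. Freezing and magnesium precipitation affect both groups alike and ordinarily preserve this transport.

Sodium-dependent phosphate uptake should therefore be essentially the same in the sirolimus and vehicle groups, with NaCl values well above KCl values in both. This would not exclude phosphate wasting in the living animals, because vesicles do not report filtered load, the cell's own sodium gradient or basolateral exit.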